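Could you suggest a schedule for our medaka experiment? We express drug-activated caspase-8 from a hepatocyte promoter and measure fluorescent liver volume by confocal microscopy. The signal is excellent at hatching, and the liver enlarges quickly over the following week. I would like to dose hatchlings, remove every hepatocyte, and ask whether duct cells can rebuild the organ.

That rapid enlargement suggests immature cells could activate your promoter after washout, escape, and mask any duct contribution. Give untreated fish 48-hour EdU pulses at successive ages and find when liver labeling falls. Pilot ablation before and after that point, since this rule comes from zebrafish pancreas and needs testing in medaka. Two to four days after washout, divide treated volume by age-matched control volume. Choose the schedule that brings this near zero with almost no EdU-positive hepatocytes. If they remain common, start later, because extra drug cannot kill cells lacking caspase expression.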